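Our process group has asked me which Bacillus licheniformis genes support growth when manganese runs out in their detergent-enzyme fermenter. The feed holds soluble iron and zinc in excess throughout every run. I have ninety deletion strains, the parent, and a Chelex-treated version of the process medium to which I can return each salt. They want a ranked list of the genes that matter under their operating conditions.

I will restore every metal except manganese to its process concentration and run an ordinary comparison with and without manganese.

That design causes trouble when the goal is to find genes for coping with manganese scarcity in general. Iron can rescue some sensitive mutants and hide them, which would be a reason to omit iron and zinc too. Here, though, the feed keeps both metals plentiful, and the question concerns only that fermenter. A mutant that grows well thanks to iron is a true negative for this purpose. Removing iron would select for defects under conditions the process never meets.

So I will preculture in the manganese-free process medium, dilute 1:100, and grow each strain with and without manganese. Using blank-corrected optical density before the plateau, I will divide mutant growth by parent growth. Strains with a ratio below one that moves toward one with manganese will be retested and ranked. My report will describe these as genes needed for growth on low manganese while iron is plentiful.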